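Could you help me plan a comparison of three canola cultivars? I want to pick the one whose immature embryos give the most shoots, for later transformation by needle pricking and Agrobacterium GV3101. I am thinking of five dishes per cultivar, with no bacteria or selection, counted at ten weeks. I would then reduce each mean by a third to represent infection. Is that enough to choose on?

Add pricked, inoculated dishes for every cultivar, because your one-third loss is an assumption. Agrobacterium methods commonly depress regeneration, but in unselected immature embryos of camelina Cam139, following pricking with LBA4404/pSB1 lifts shoot numbers more than twofold. Canola with GV3101 may behave differently, so check each cultivar.

Use the exact procedure you intend to adopt. If you have none yet, start with the camelina one: pre-culture for three days, make three to five hypocotyl pricks with a 0.3 mm needle, and inoculate at OD600 0.3 under 450 mbar for three minutes. Co-cultivate for two days in the dark at 21°C, with 150 µM acetosyringone in both media. Grow these and your pricked controls on 150 mg/L Timentin, and compare shoots per starting embryo, trusting only gaps larger than dish variation.

The camelina gain could come from the bacteria or from the media and handling, and you needn't resolve that to choose. Shortlist cultivars on their inoculated counts, then scale the transformation from a separate selection run with every survivor screened.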